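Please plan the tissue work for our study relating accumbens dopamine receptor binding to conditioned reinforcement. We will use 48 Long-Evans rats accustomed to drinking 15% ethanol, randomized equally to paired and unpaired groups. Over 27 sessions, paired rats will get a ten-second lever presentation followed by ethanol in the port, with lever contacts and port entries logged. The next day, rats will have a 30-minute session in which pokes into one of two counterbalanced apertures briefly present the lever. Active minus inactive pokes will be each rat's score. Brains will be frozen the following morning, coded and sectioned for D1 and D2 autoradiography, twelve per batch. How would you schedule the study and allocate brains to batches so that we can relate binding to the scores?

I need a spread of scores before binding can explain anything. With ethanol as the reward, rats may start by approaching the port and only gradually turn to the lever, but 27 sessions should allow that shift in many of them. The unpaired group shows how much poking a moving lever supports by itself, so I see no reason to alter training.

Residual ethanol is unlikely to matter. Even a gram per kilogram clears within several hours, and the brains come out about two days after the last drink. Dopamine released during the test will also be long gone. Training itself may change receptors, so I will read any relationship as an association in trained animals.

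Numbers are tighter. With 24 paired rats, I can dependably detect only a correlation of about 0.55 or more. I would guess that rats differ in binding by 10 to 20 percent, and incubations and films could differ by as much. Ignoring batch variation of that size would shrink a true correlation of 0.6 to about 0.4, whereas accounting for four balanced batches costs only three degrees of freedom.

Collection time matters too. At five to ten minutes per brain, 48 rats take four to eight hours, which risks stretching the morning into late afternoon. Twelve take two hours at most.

The score deserves the same scrutiny as the assay. Can rats learn a new response and reveal the cue's value within their first half hour? No calculation supplies that answer, which had to be found by testing animals: with ethanol cues, preference may not show until the second, third or fourth session. Support is limited and laboratories differ, with food cues often working at once. Still, frozen brains would leave me no way to replace an empty score.

I will start four cohorts on consecutive days, each with six paired and six unpaired rats. Each will be tested without ethanol on its own days 28 to 31, with brains frozen on day 32. I will define the score beforehand as the four-day mean of active minus inactive pokes, and inspect the daily group difference to check the timing in our setup. Each cohort will form one coded batch, and I will model score against binding, group and their interaction, with batch included.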